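Ten thousand fluorescent fibrin clots, each a few hundredths of a millimetre across, can be sent towards a rat's brain and leave nothing to find a day later. They do arrive and plug vessels. Then they are cleared, by a route nobody has settled, so you have to look within hours.

Microbiologists face something similar when counting the compartments that Anaplasma bacteria form in cultured cells. These begin discharging before the next-day count, which comes out low. The cure is a drug that stops discharge, given once compartments are visible but before they empty. Both counts depend on how long the evidence stays put.

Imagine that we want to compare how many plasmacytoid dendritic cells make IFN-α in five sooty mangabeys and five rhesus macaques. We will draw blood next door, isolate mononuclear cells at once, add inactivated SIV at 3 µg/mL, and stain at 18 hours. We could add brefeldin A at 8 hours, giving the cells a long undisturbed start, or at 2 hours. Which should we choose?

Ask what can leave during that undisturbed start. Anything made and removed before recording begins is scored as though it never existed. IFN-α is our clot, secretion is its clearance, and brefeldin A is the drug that stops discharge. Like that drug, it cannot retrieve what has gone. The species with the shorter response will lose more of its count, and we may announce a sensing defect that it doesn't have.

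You cannot deduce the right hour from rats or bacteria. You have to know that both monkeys induce IFN-α strongly by 2 hours, after which mangabey expression falls while macaque expression stays elevated. Choose the second schedule, with brefeldin A at 10 µg/mL in both species. Expect roughly 40% positive cells in mangabeys and 65% in macaques, and keep the block at 2 hours, since earlier addition has not been validated.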